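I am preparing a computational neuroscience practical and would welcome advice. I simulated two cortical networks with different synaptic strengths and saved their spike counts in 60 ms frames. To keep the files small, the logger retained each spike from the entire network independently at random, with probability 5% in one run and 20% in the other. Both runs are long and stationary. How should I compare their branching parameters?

Use everything you saved. Regress the count A(t+k) on A(t), fit the slopes to r_k = b·m^k over common lags spanning several decay times, and compare m directly. This estimator can read low when a fixed subset of neurons is summed into slow frames, as in imaging, and then you would compare at one sufficiently large neuron count. Your logger instead dropped spikes at random across the whole network, which is exactly what the estimator tolerates. The different retention rates change b and the noise, so no matching is needed.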